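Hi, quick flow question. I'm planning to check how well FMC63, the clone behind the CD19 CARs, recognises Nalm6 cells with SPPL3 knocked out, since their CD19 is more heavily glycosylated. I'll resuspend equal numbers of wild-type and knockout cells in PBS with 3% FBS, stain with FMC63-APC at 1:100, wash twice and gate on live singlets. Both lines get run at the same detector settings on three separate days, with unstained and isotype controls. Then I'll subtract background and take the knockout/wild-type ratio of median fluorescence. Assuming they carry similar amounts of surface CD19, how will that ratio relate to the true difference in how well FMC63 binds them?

Your background-subtracted median measures how much antibody remains on each cell, which depends on the number of accessible epitopes and the fraction occupied. Matched settings, controls and repeat days will make that measurement reliable.

What I'd wonder about is where 1:100 sits on the binding curve, because staining dilutions are usually chosen to be near saturation. If your stock is roughly 100 µg/mL, you are using about 7 nM IgG. FMC63 binds in the low nanomolar range or tighter, helped on cells by having two arms, so wild-type CD19 is probably mostly occupied.

That is enough to change the interpretation. Occupancy is approximately concentration divided by the sum of concentration and Kd. As an illustration, if glycosylation shifted the apparent Kd from 0.5 to 2.5 nM, occupancy would only fall from 93% to 74%. A fivefold loss of affinity would give a ratio of about 0.8. Washing could reveal more of the difference if the antibody falls off knockout cells faster, but by an uncontrolled amount.

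If the glycans instead completely block the epitope on some CD19 molecules, you would see that even at saturation, with half blocked giving a ratio near 0.5. One concentration can't separate these two effects.

I'd run eight to ten threefold dilutions on both lines, starting above your usual concentration. Allow time to approach equilibrium, and keep cell numbers low enough to avoid depleting antibody at the dilute end. A rightward shift indicates weaker apparent affinity, while a lower plateau indicates fewer accessible epitopes.

So your ratio tells you relative staining at 1:100, but it will probably sit closer to 1 than the true affinity difference warrants. A clear drop would mean impaired recognition, whereas a ratio near 1 would not show that binding is intact. You need the titration to size the difference.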